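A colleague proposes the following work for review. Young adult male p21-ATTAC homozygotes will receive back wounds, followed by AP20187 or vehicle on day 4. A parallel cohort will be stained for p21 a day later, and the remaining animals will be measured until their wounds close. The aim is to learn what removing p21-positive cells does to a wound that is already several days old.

Wound edges in mice carry p21 protein within hours, so late clearance can miss an early role. In young male homozygotes, one 2 mg/kg dose before injury slows early closure, whereas a day 3 dose has no significant effect through day 6. That would matter if you were asking whether these cells ever contribute. Your question concerns established wounds, for which late dosing is correct. Outcomes vary among labs, and your staining and full follow-up provide the local check. Go ahead with day 4.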